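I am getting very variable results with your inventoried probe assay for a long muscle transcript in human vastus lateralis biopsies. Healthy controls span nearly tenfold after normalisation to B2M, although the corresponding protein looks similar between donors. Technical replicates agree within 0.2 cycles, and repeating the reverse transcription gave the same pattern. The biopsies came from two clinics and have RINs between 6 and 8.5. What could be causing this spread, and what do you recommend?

The likeliest cause is uneven RNA degradation, especially if you prime with oligo(dT) and the assay lies far from the 3′ end. Any break between the tail and the amplicon loses signal, while the short B2M message is barely affected. Your repeats point to the samples rather than pipetting.

We recommend these checks, in order:

1. Plot normalised Cq against RIN, marking each clinic. A trend with RIN suggests degradation, while a clinic offset suggests differences in collection or extraction.
2. Look up the assay position and compare it with an assay near the 3′ end in your highest and lowest samples. If the spread collapses, use the 3′ assay and random-primed cDNA throughout.
3. Inspect raw B2M Cqs at equal RNA input. B2M varies with inflammation and blood content, so test alternatives such as RPLP0, TBP and PPIA and use the geometric mean of the stable ones. A muscle marker such as ACTA1 will help reveal fatty or fibrous biopsies.
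4. Confirm that the assay targets constitutive exons, since many long muscle transcripts are alternatively spliced.

If the spread survives, compare biopsy timing and recent exercise, because message can fluctuate while a long-lived protein stays constant. For future collections, have both clinics freeze tissue within minutes and extract everything in one laboratory.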